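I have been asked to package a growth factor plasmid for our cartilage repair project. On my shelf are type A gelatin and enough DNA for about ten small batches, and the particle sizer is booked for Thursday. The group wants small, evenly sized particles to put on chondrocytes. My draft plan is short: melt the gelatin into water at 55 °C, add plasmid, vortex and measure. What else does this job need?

It needs a pause after melting. If I add DNA at 55 °C, I should expect more than double the diameter and a much wider spread. I will bring both tubes to 37 °C first, then pipette the DNA into the gelatin and vortex hard for a minute. The evidence is narrow, so I will spend a few batches checking temperatures with our gelatin.

I still want the hot bath afterward. Giving the finished particles four rounds of 55 °C for 30 minutes and 0 °C for 5 should toughen them without a crosslinker.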